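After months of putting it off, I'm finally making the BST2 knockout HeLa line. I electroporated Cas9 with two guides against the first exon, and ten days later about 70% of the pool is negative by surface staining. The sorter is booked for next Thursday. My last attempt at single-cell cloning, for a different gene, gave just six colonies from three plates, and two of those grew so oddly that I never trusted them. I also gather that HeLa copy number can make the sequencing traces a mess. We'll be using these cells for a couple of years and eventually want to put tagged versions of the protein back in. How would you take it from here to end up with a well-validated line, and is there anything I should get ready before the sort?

I'd bulk sort the negative cells and make that pool your main line. It avoids your cloning bottleneck and averages out HeLa's considerable clonal variation. Collect at least 200,000 live singlets with a conservative gate, expand, and re-sort if positives persist.

Before Thursday, freeze some unsorted cells, test for mycoplasma and order primers spanning both cuts. Bring stained parental and unstained controls, ask for a 100 µm nozzle, and sort parental or mock-edited cells alongside as your comparator.

Validate by flow and western blot, with and without overnight type I interferon (about 1,000 U/ml), which exposes residual expression. Amplicon sequencing handles mixed alleles much better than Sanger traces. If virus release is your readout, confirm that Vpu no longer enhances it. Free p24 in the medium can make restriction look weaker than it is, though not in every system, so compare pelleted and total p24 when you set up that assay. Then authenticate the line, bank plenty of early vials and restain periodically.

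If you need a defined genotype, also sort three to five plates of single cells into 50% filtered conditioned medium with 20% serum, and keep three validated clones. Start collecting that medium now.

For rescue, aim for near-endogenous expression and use an internal ectodomain tag, since the C terminus is cleaved during GPI anchoring and N-terminal tags can affect trafficking. Include untagged BST2 as a control.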